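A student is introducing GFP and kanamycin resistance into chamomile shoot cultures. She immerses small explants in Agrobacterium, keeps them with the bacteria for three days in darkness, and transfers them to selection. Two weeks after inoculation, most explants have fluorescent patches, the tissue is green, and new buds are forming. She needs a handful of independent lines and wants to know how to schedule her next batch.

The share of explants that fluoresce depends on how long they stay with the bacteria, and the time needed differs among plants.

**1. When is a three-day co-culture too short?**

It is too short for Impatiens walleriana multiple bud clusters, which show little or no expression after two or three days. They need six or seven, on barely damp filter paper without agar to restrain bacterial growth. The warning sign is clean, healthy tissue with hardly any GFP.

**2. Should this student change her schedule?**

She should keep it. Most of her explants already fluoresce, so gene delivery has had enough time. About three days suits chamomile, and waiting longer would risk browning and overgrowth to solve a problem she does not have. The next batch should go onto selection on day three as before.

**3. What must she do before counting her lines?**

She should regenerate and root the shoots, check for uniform fluorescence, and confirm integration molecularly. Each starting explant counts for one independent event at most, and some fluorescent explants will give no stable plant.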